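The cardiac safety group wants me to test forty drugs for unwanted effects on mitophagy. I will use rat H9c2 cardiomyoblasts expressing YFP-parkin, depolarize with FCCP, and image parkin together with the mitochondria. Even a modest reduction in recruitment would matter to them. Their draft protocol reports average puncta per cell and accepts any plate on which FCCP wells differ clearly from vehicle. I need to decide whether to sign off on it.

That acceptance rule only tells me the assay sees depolarization. SH-SY5Y cells overexpressing tagged parkin pass the same sort of test, yet their mean counts can overlook partial inhibition that shows up in punctum intensity and area. Counting does detect the same inhibitor, kenpaullone, in H4 cells when scored as the percentage with more than three puncta. H9c2 could resemble either, and a few bulky puncta per cell would make me expect trouble.

Alongside the count, I want each cell's combined punctum area and its mean punctum signal divided by the mean signal in its other cytoplasm. Big clusters must survive segmentation. I will tally punctum-free cells separately, entering zero for area and leaving the ratio blank. Drugs that bunch or scatter mitochondria might fool both added measures, so that channel needs a look.

The deciding test is a pilot of three or more plates with vehicle, full FCCP stimulation and a partly inhibited condition, comparing effect sizes for each readout. If all fail, different segmentation or a longer incubation may be worth a go. I will sign off only once a readout distinguishes partial from full recruitment.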